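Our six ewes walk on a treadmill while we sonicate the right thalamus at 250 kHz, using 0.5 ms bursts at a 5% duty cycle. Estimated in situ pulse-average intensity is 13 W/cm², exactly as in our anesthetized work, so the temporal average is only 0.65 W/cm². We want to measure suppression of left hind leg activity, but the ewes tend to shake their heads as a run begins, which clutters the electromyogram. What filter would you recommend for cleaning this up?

I would change the dose before trying a filter. Shaking that starts with sonication suggests that the beam is disturbing them, possibly through scalp sensation. Anesthesia would have hidden this, and a temporal average as low as yours does not prevent it. A startled ewe also changes her real muscle activity, which can swamp a thalamic effect of only a few percent.

Give each ewe a test of about ten seconds. If she shakes or lurches, turn the intensity down and repeat until she ignores it. Many will probably settle around 3–5 W/cm² in situ, and an occasional ewe may need much less. Those are rough guides from sparse evidence.

Then record again at each ewe's own level, including her off-target runs. Randomize these with on-target and no-ultrasound runs, and film everything to exclude stray movements. Express rectified amplitude from both legs as percentage change from baseline in 30-second segments. A left-sided dip that recovers, and does not appear in controls, tells you that the reduced dose is still effective.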